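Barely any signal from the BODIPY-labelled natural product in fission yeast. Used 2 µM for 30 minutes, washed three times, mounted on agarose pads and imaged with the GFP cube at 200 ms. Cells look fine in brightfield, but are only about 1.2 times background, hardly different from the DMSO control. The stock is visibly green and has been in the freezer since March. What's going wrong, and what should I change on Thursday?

My best bet is that you're washing the probe out. A reversibly bound compound can leave during three washes and keep diffusing into a probe-free pad. On Thursday, label log-phase cells in EMM with 2 and 10 µM for an hour, then image each unwashed and after one quick rinse, on lectin-coated glass beside a DMSO control. If only unwashed cells show signal, keep probe in the medium or pad from then on.

Next likeliest is efflux or poor entry. Include a bfr1 pmd1 double deletion if you can get one, as bright mutant cells would point to the pumps. Otherwise, try labelling without glucose, with 10 mM azide. If only ethanol-permeabilised cells stain, entry is probably the barrier.

Before any of that, put a drop of 2 µM probe under the GFP cube. It should be clearly brighter than medium alone. If not, check which BODIPY you have, since some need different filters, and spin the diluted probe to look for precipitate. If it is bright, try 500 to 1,000 ms with 2 by 2 binning on the cells.

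Freezer storage is usually fine, but the colour only shows that the dye survives. If everything stays dark, check the conjugate by LC-MS and compare its activity with the parent's. If the tag has spoiled it, you'll need a different attachment site or a small clickable label.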